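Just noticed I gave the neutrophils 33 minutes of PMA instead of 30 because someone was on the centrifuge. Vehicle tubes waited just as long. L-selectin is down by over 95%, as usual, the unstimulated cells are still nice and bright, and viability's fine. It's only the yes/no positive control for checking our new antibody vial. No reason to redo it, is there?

No, there's no reason to redo it. PMA-induced L-selectin shedding has essentially plateaued well before 30 minutes, and your vehicle tubes waited just as long. Bright unstimulated cells, the usual loss of over 95% and good viability show that the new vial works.

Note the 33 minutes with the lot number and go ahead and use it.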